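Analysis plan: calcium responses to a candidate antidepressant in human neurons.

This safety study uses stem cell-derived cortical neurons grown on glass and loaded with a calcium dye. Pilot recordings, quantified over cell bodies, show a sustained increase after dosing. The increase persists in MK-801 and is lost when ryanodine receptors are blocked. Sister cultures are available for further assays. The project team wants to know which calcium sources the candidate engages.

Sources will be assigned from regional imaging together with direct uptake, because a store-dependent somatic signal can coexist with substantial NMDA receptor influx.

Vehicle and four candidate concentrations will be crossed with no inhibitor, MK-801, store blockade and the combination. Morphology images will define three masks: neurites, somata and the entire cellular area. Each must detect an NMDA challenge before a negative result is accepted. The imaging endpoint will be background-corrected (F − F₀)/F₀ at one and five minutes, using each mask's resting fluorescence as F₀.

Sister cultures will receive ⁴⁵Ca during a ten-minute exposure, followed by an ice-cold calcium-free wash containing 2 mM EGTA, lysis and counting. This check is required because entry through neurites is inferred from limited evidence and may differ in human cells.

Within each assay, fractional block will equal 1 − (candidate with inhibitor − inhibitor alone)/(candidate − vehicle). The assays will not be merged into source percentages.

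Evoked uptake sensitive to MK-801 will count as NMDA receptor involvement regardless of the somatic result. If it persists under store blockade, it will be reported as probably independent of release.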